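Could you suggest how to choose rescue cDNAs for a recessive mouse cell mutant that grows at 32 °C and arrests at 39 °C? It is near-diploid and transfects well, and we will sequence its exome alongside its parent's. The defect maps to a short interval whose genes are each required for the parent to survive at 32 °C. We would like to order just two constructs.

Background polymorphisms needn't trouble you, since the parental exome lets you subtract them.

Any shortlist drawn from the typical culprit, though, can exclude an unusual one, provided an unusual one is possible. Some temperature-sensitive lines completely lack a protein needed only in the heat, and discarding nulls or genes dispensable at 37 °C then throws away the answer. That requires a gene the cells can live without when cool. Your interval has none, so a null there would never have given you a line.

Go ahead conventionally. Keep homozygous or hemizygous changes in the interval that should leave a working protein, and put conserved, destabilizing missense variants first. Order the top two genes, and confirm that wild-type cDNA restores growth at 39 °C while mutant cDNA does not.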